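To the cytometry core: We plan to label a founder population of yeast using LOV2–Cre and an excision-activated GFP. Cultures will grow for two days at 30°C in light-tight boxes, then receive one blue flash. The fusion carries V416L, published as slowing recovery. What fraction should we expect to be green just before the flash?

Reply: Stray light is the obvious worry, but your boxes exclude it. I would look instead at the mutation, borrowed for one effect and trusted to have no others. Residues often hold two jobs. Deleting a polymerase loop at its published boundaries can also remove a DNA-gripping hinge residue, whose loss is then blamed on the loop.

Here, residues that set recovery may also keep Cre caged, though that is untested. Excision is permanent, so two days of leak would put older marks among your supposed founders.

Expect substantial background, although I can't give a percentage. Both slowing and speeding mutations can raise dark activity, and V416L does in this fusion. Other labs' results are mixed, so send us parent and variant, lit and unlit, grown for equal times. Drop the variant if it leaks. Screen several replacements, and measure their deactivation in the fusion, where it may change far less than in isolated LOV2.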